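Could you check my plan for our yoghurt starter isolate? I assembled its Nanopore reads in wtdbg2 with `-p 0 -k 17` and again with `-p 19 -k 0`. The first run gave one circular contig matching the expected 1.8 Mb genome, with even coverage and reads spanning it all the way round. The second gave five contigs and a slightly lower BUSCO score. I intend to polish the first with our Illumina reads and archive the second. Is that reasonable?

Your first run already covers the genome in one circle supported by reads, and that settles the choice. In fragmented assemblies, ordinary and homopolymer-compressed k-mers can recover different genes and leave different breaks, so I would normally compare BUSCO identifiers and consider merging before discarding either run. Here there are no gaps for the second run to fill. Archive it as planned, polish the circle with Racon and then Pilon, and rerun BUSCO afterwards, since consensus errors can hide genes that are present in an unpolished sequence.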